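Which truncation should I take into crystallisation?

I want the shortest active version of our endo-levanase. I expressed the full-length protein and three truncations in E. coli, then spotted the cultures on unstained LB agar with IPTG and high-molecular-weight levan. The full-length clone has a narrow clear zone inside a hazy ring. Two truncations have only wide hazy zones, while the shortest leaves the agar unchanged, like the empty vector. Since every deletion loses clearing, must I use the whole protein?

Equating activity with clearing is customary, but it can misclassify working endo-levanases, because partly digested levan can turn agar more turbid. Your two hazy truncations are candidate positives, and the deleted regions may be dispensable.

Before choosing boundaries, excise plugs beneath each spot, within each zone, at its edge and far away, including the empty vector. Melt them at 100°C and load 0.5 µL onto silica beside levan, fructose, sucrose, 1-kestose and nystose. Develop twice in a hood with chloroform, methanol and water (90:65:15). Dip in water-saturated butanol with 3% urea and 1 M phosphoric acid, then heat for 10 minutes at 120°C. An oligosaccharide ladder that distant and control plugs lack supports retained endo-activity. This check matters because the cloudy response has not been established across different enzymes and levans.

Then compare initial reducing-sugar release in lysates, allowing for the amount of soluble enzyme. Include the shortest construct, which may simply express poorly. Take forward the smallest one that remains soluble and active.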